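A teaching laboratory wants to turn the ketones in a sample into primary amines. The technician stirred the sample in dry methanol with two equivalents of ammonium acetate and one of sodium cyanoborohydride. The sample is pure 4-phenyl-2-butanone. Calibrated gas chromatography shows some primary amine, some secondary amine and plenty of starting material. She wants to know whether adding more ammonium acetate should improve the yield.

In natural organic matter, labeling can peak at an intermediate reagent dose and then fall, so a weak result may mean too much reagent. That behavior is unexplained and concerns a complex mixture. This sample is one pure ketone with identifiable products, so ordinary kinetics can guide the choice.

The ketone first equilibrates with its imine. At fixed acidity and water content, the fraction present as imine is f = KA/(1 + KA), where A is the ammonium concentration and K is an effective equilibrium constant. Hydride at concentration H then reduces the protonated imine. While H stays roughly constant, conversion after time t is approximately 1 − exp(−kfHt), where k is the effective rate constant. Raising A therefore raises conversion toward a plateau.

Secondary amine forms when the product competes with ammonia for the remaining ketone, so raising A also improves selectivity.

She should use the customary ten equivalents of ammonium acetate per ketone and follow the starting material by chromatography. The workup belongs in a fume hood, because acid can release hydrogen cyanide.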